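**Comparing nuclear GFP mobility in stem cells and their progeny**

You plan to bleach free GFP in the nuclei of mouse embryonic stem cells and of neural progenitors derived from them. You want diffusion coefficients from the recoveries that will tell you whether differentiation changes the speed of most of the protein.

Replace the instant-bleach formula with a simulation of your bleach timing and each cell type's nuclear boundary. A single D can fall with the fast D unaltered if a few percent of molecules are slow, though widespread hindrance could look alike. This sensitivity to the model is documented for EYFP in feline kidney cells. Detection of slow pools varies among labs, so test both of your cell types.

Begin with one component. Retain a second only when it erases a mismatch seen across independent experiments, then assess fast D and slow fraction separately.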